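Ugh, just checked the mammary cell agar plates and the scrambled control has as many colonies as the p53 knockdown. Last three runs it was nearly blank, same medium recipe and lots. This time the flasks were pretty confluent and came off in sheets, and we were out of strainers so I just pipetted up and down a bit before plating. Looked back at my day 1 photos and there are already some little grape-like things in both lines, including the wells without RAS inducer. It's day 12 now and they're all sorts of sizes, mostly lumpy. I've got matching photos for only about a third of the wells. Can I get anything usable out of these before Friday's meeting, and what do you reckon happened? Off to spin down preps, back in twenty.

You almost certainly plated clumps. Cells coming off in sheets, grapes on day 1 even without RAS induction, and lumpy colonies of mixed sizes all fit. Aggregated cells survive in agar much better than singles, so this doesn't overturn your three earlier runs.

The total counts aren't usable, and a size cutoff won't rescue them. In the photographed wells, try matching positions and scoring only objects that began as clear single cells, as a fraction of the singles you can track. Do it blind and call it exploratory. If you can't match objects confidently, drop it. Photograph the uninduced wells today too, since similar growth there would support clumping as the cause.

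For Friday, show the three good runs, and present this one as a technical failure with a day 1 and day 12 pair. A repeat won't have colonies by then, but you could have it plated.

Use flasks at 70 to 80% confluence, rinse with PBS, and trypsinise until the cells round up and separate, which can take 15 to 20 minutes. Borrow a 40 micrometre strainer or use strainer-cap FACS tubes, and check for at least 95% singles on the haemocytometer before adding agar. Photograph marked fields in every well on day 1, and replate straight away if you see grapes.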